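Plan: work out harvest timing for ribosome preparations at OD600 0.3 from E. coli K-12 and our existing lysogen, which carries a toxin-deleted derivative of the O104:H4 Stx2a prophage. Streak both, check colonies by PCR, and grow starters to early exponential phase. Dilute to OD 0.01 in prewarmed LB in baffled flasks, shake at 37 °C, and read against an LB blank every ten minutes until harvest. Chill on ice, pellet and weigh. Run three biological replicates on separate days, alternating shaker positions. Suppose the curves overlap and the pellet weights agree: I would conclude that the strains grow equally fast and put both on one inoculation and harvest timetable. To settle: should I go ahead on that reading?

Optical density stands in for cell number only when cells keep a similar size and shape, so I am wondering whether this lysogen does. Deleting the toxin genes leaves the prophage's induction and lysis functions in place. Some cells could induce spontaneously, elongate or burst, and a culture with fewer, longer cells could match its parent in both turbidity and pellet weight. Those two measurements largely report biomass, so their agreement would not establish equal division rates or viable counts.

Does that matter for this decision, though? The harvest is defined by OD600, and the experiment measures the time taken to reach it under the intended culture conditions. If induction or a metabolic burden slowed net growth enough to upset the timetable, the curves would separate. Ribosome preparations are also normally scaled by cell mass and then by RNA absorbance, so nothing here depends on counting cells.

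I would worry more about widespread lysis if there were an inducing treatment, but well-aerated LB at 37 °C supplies no obvious trigger. Released phage should not sweep through the lysogen, which is immune to it, and the colony PCR guards against starting with the wrong strain. Early exponential starters largely remove differences in recovery from stationary phase.

The window also looks adequate. Going from 0.01 to 0.3 takes about five doublings, roughly 100 to 130 minutes, so there should be enough useful readings even if the earliest are noisy. Growth in LB begins to shift at around the harvest density, but differences arising beyond that point would not affect the schedule.

If the curves overlap and the pellets agree, I would go ahead as planned with one timetable, understanding equal growth as equal net accumulation of biomass up to OD600 0.3 in these conditions. I am quite confident that the risk of mistiming either harvest is low.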